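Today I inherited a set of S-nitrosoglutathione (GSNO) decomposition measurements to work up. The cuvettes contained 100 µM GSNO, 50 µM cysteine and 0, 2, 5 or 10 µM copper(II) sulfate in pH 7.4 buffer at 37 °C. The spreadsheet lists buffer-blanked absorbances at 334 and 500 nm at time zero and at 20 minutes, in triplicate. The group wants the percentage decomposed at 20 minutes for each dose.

My first question is whether the final absorbance still represents nitrosothiol. I would doubt it if these mixtures combined thiol with around 10 µM selenite or more. In that chemistry, GSNO can be exhausted in about five minutes, and secondary products then push A334 back up to a plateau that subtracting A500 cannot fix. I would need spectra and the minimum of a time course to judge extent.

The additive here is copper sulfate, though, and no cuvette contains selenium. Those products cannot form, and micromolar copper contributes little absorbance. The ordinary endpoint calculation answers the question.

I will take A = A334 − A500 and calculate 100 × (A_start − A_20min)/A_start for each cuvette. Then I will report the mean and standard deviation at each dose, with the samples lacking added copper showing background loss. Since cysteine can accept the nitroso group and absorb in the same region, I will label the result as total S-nitrosothiol decomposed at 20 minutes. I see no reason to request new runs.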